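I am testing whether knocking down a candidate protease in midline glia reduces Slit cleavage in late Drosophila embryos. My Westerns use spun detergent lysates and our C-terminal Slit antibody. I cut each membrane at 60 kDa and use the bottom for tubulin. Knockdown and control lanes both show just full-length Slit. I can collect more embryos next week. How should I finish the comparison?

Lanes like yours arise when little fragment exists, but also when it stays in the discarded pellet or lies on a strip you never probed for Slit. Its absence therefore cannot measure cleavage in either genotype.

Leave the next membrane whole. Some labs see the C-terminal piece around 80 kDa without collagenase, while elsewhere it seldom shows until collagenase brings it out around 40 kDa. The discrepancy is unexplained, so search both regions in your controls. Probe a duplicate for the N-terminal piece, around 150 kDa, whose presence indicates cutting.

Should both regions stay empty, hold off on blaming degradation. Blot the insoluble pellet after heating it in SDS. Gently dissociate fresh embryos in M3 medium and blot that medium too. Incubate washed cells in 20 µL of PBS for 20 minutes at room temperature, with or without 2 µL of 10 mg/mL type VII collagenase, then examine supernatants and lysed pellets. An enzyme-dependent band points to possible matrix retention, once you exclude the enzyme cutting soluble Slit. Compare genotypes after establishing recovery.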